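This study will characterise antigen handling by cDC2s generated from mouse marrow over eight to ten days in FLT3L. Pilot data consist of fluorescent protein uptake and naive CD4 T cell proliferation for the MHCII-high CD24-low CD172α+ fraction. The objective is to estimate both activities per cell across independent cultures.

**Populations.** The primary population will be CD115− CX3CR1− cells within the live, single, CD11c+ B220− MHCII-high CD24-low CD172α+ gate. This restriction is needed because CD115+ CX3CR1+ precursors can fill about half of that gate. Their heavy uptake and weak priming would bias the two endpoints in opposite directions. They will serve as a comparator, and CD83 will divide the cDC2s into mature and immature cells. Staining will be done cold to preserve CD115, with fluorescence-minus-one controls defining boundaries.

**Uptake.** Each subset's fluorescence after one hour with labelled ovalbumin at 37°C will be compared with its own 4°C control.

**Priming.** Cultures will receive 100 µg/mL ovalbumin for 30 minutes before washing and sorting. Subsets will be titrated against 25,000 naive OT-II cells for three to five days. Survival will be recorded, because precursor death may contribute to weak responses.

**Reporting.** Subset frequencies will accompany every result, since evidence on typical proportions is limited. Pilot measurements will be labelled as coming from "cDC2-gated cells".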